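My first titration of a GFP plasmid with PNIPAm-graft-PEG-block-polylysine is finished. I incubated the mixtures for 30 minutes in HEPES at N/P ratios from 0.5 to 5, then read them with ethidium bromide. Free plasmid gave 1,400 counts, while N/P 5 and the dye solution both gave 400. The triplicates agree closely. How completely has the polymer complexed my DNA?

You need another control before assigning a number. Even without DNA, these copolymers can quench ethidium by about 25%. That would make your background 300 and leave 10% relative dye accessibility where you now see none. Tight triplicates cannot expose this bias.

Because that quenching figure is provisional, measure yours. On a fresh plate, include polymer plus dye at every concentration, handled exactly like the samples. Calculate 100 × (sample − matching polymer blank)/(free plasmid − dye alone), and look for a plateau in those corrected values.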